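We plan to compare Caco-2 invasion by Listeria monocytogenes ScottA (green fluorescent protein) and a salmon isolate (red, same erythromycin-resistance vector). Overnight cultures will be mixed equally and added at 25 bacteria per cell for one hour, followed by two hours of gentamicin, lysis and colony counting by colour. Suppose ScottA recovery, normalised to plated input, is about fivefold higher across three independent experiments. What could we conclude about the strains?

Because both strains share a well, monolayer condition, gentamicin exposure and lysis are common to them, and normalising to plated input corrects unequal mixing. What remains is anything tied to one strain or its label that acts between inoculation and recovery.

The clearest candidate is colour, which is confounded with strain. A burden shared by both constructs would largely cancel, but a difference between the green and red proteins would not. To explain the result, however, the red protein would have to cut recovery by about 80% relative to green. These are cytoplasmic proteins carried on the same vector, with no direct role in internalin binding, and their usual cost is a modest slowing of growth. A burden that severe would probably show as poor overnight growth or small colonies. Weak red colour or plasmid loss is similarly inadequate, since scoring errors affect input and output alike, and few divisions occur in three hours. A label swap would formally settle the matter, but a fivefold artefact is unlikely.

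Recovery also includes intracellular survival and multiplication. Growth alone would require ScottA to gain about 2.3 doublings on its competitor. With a doubling time of roughly 40 to 60 minutes and a lag for vacuolar escape, the salmon isolate would have to barely grow while ScottA grew at full speed. Growth could alter the size of the ratio, but it is a poor explanation for all of it.

The supported conclusion is that ScottA invades Caco-2 cells more efficiently than this salmon isolate, by about fivefold as measured by gentamicin-protected recovery under these conditions. Reduced or truncated internalin A, which is common among food isolates, is a plausible cause that sequencing inlA could examine. The assay itself establishes neither that mechanism nor greater virulence in people.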